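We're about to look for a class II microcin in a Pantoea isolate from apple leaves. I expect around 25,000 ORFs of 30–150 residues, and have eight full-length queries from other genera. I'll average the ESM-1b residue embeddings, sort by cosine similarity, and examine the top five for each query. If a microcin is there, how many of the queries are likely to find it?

All your searches judge closeness by orientation alone, against a very large background. When a measure leaves out a helpful clue, irrelevant entries can win, and they can keep winning as you change the query.

With your 25,000 ORFs, the number could be zero, even with a microcin present. The missing clue may be vector length, although this hasn't been tested. Eight blanks would then look like strong evidence against a gene that you actually have.

Keep the averaged vectors unnormalized and rank by Manhattan or Euclidean distance, nearest first. Other laboratories get mixed results, so confirm that your setup puts a known microcin in the top five of its whole genome, using only other microcins as queries. Then search the Pantoea, favouring ORFs in the top two for several queries, with a gap behind them.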